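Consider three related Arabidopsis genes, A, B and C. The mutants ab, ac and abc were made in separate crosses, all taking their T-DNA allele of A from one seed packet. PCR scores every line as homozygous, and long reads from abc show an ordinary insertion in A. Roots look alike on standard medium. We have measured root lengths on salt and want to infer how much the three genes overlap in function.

Sequence and assemble the A locus separately in every line, using the generation tested on salt. The reason follows from how the lines were selected.

Let S be the insertion alone and D the insertion with an adjacent duplication. SS, SD and DD plants all give the border band and lack the wild-type band. If D matters only on salt, routine growth cannot distinguish them either. Each cross transmits one version, which selfing fixes. Thus abc can be SS while ab is DD, without any crossover.

Reads shorter than the duplication may show normal flanks, but read counts scale with copy number. The three genotypes hold two, three and four copies, against two elsewhere. Windowed depth divided by the genome-wide median therefore approaches 1, 1.5 and 2. Plot it for several hundred kilobases each way, and resolve junctions with split reads.

Finally, replacing the B allele leaves D in place, so rebuild the decisive genotype with an independent A allele. This argument shows that relatives can differ, but not how often they do.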